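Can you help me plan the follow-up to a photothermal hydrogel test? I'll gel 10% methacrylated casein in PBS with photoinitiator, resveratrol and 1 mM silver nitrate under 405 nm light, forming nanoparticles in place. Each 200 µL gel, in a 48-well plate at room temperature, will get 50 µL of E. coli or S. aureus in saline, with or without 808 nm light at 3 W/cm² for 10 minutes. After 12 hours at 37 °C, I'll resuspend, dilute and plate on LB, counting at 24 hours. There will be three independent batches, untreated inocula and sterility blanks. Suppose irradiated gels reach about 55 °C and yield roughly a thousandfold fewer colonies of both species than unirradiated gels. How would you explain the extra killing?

My first question is whether the laser could do this without the particles. At 3 W/cm² it is intense, but these bacteria, saline and casein absorb very little at 808 nm. Water absorbs roughly 2% per centimetre, so a few millimetres take up around 10 to 20 mW. With heat escaping into the plate, I'd estimate a rise of a few degrees from room temperature, far short of the roughly 30 degrees observed. Direct light damage is also an implausible source of three logs of killing without a good absorber.

Next I consider what else the ingredients do. Chloride in the PBS and saline will tie up some silver, and casein will bind more, but the gel can still supply antibacterial silver over 12 hours. Resveratrol and residual photoinitiator may add stress, though neither absorbs appreciably at 808 nm. All are present in the unirradiated gels too, so they can explain the difference only if irradiation increases their effect. That is plausible for silver, since warming can speed release and heat-injured cells tolerate it poorly. It would still be a consequence of photothermal heating.

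I also wonder about drying the 50 µL inoculum. Some will evaporate, but it sits on 200 µL of mostly water, and moderately concentrated saline would hardly kill S. aureus a thousandfold. By contrast, several minutes near 55 °C can substantially kill or injure both species.

I would therefore attribute the extra killing to heating by the silver nanoparticles, which damages membranes and proteins and is probably reinforced by silver exposure afterwards. For the follow-up, I'd reproduce the temperature trace in the dark on gels with and without silver, plating immediately and at 12 hours to separate heat killing from the later silver contribution. I'd expect heated silver gels to reproduce most of the effect, and an irradiated silver-free gel to stay fairly cool and show little extra killing.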